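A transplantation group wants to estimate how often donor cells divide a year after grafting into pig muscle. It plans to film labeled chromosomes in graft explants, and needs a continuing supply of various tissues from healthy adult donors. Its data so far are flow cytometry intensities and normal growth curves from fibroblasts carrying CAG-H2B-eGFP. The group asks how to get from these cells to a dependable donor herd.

Start with what produces the measurement. Brightness reflects the amount of H2B-eGFP, so every gain in signal means more histone fusion. Growth curves test that burden for days in fibroblasts, whereas a donor's neurons must bear it for years. Cultures and newborns can therefore look normal although strongly expressing CAG pigs go on to severe neurodegeneration at three to five months.

If dose is responsible, which is probable but unproven, the aim becomes sufficient signal from less protein. Labeling every tissue requires a ubiquitous transcript, which suggests beta-actin (ACTB). Keeping actin intact requires inserting into its 3′ untranslated region, between the preserved stop codon and polyadenylation signal. Translation there requires an internal ribosome entry site (IRES).

The donor plasmid follows: encephalomyocarditis virus IRES and porcine H2B-eGFP between 1 kb arms, without a promoter, additional polyadenylation signal, drug marker or intact guide target. Deliver it uncut with Cas9, sort fetal fibroblasts about four days later, and clone pigs from single-cell colonies with both junctions and one wild-type allele verified.

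Expect about half the brightness, ample for scoring divisions, and healthy breeders. Confirm normal gait well beyond five months in founders and progeny before scheduling grafts.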